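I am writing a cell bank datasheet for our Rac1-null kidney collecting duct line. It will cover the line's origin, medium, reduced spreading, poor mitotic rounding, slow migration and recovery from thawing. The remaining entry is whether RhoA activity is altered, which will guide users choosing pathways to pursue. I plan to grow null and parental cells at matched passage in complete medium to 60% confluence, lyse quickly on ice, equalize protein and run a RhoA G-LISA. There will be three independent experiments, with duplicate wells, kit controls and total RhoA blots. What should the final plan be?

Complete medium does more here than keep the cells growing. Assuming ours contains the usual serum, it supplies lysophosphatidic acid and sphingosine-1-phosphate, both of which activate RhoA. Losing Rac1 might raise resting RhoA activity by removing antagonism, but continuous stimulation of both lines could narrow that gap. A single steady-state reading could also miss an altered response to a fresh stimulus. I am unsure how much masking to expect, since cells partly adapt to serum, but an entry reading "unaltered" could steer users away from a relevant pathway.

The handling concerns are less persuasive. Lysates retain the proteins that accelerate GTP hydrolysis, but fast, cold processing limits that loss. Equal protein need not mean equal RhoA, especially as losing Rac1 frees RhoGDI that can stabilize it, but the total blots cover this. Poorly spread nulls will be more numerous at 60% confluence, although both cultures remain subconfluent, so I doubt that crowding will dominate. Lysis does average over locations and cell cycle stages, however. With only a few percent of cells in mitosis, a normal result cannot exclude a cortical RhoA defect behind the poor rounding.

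That gap matters for an entry meant to guide pathway choices, so I need to ask which cells would carry the difference and how much of the lysate they supply. Rounding starts at mitotic entry, which makes cells about to divide reasonable suspects. If 15% were in G2 and their activity doubled, the whole dish would read only 1.15-fold higher, which three experiments could easily miss. I cannot say that such a change exists, but starving and restimulating would not enrich the cells needed to find it.

I will therefore run three conditions per line in each experiment: asynchronous, held at G1/S by double thymidine, and held in G2 by overnight RO-3306. Arrested cells will be lysed without release, since the lines might enter mitosis at different rates, and sister dishes will confirm comparable enrichment by DNA content. The datasheet will report each ratio with its uncertainty and total RhoA, naming the arrest drugs and stating that serum was present and could narrow differences.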